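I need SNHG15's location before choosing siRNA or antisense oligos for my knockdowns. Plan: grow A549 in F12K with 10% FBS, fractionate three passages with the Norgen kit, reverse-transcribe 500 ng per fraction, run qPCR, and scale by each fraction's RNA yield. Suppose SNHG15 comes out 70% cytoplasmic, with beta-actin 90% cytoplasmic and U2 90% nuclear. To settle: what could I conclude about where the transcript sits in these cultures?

If this result were wrong despite good markers, I would first suspect that SNHG15 leaked from nuclei more readily than U2. However, turning a transcript that is really 70% nuclear into your result would require over half its nuclear pool to escape while at most a tenth of U2 did. That is unlikely. Equal RNA inputs could also distort the proportions, but your scaling by yield corrects that.

The other thing your markers cannot see is what the SNHG15 primers amplify. An exon-junction assay reports the spliced forms containing that junction, whereas primers within an exon also count precursor and any genomic DNA. Those extra templates would inflate the nuclear share, so they would not create a false cytoplasmic majority.

You could conclude that the SNHG15 transcript you assay is mainly cytoplasmic in these A549 cultures, at roughly 70%. It probably also has a real nuclear minority, since its 30% nuclear share exceeds beta-actin's 10%. That makes siRNA a reasonable first choice, directed at the isoforms you measured. Location alone doesn't tell you which pool is functional, so choose gapmer antisense oligos if you also need to deplete the nuclear pool efficiently.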